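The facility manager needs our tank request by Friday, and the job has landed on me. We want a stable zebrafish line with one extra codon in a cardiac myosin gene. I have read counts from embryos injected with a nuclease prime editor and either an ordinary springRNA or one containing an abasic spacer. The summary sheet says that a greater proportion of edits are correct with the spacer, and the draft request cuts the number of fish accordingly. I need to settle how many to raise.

The number of fish depends on how common the exact allele is among all alleles, and the sheet does not tell me that. In embryos, the spacer removes scaffold-containing products without detectably making more exact ones. The edits can therefore look cleaner while founders remain just as rare.

1. I will recount each embryo's reads as exact, imprecise insertion, indel only or unedited.
2. I will calculate yield as exact reads divided by all reads. The sheet reports precision, which divides by edited reads. Unless yield has risen, the spacer justifies no reduction in fish, and scaffold reads earn no credit in my forecast.
3. To save tanks, I will order an end-protected pegRNA with a homology arm, expecting several times the yield. After the scaffold come about 13 nt of homology template, the reverse complement of the codon, and a 10–13 nt primer-binding site. The template and binding site are reverse complements of the PAM-containing strand immediately downstream and upstream of the cut, respectively. The arm probably fixes the junction that end joining tends to spoil.
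4. I will inject it with editor mRNA at the one-cell stage, incubate at 32°C, and sequence about ten single embryos. Experience is limited to a few loci, and a small spacer benefit remains possible, so our own yields will decide which guide we use.
5. I will outcross the resulting adults and sequence their offspring, because embryo reads do not measure germline transmission. Once I can estimate the fraction f of adults that transmit, a 95% chance of at least one founder requires ln(0.05)/ln(1 − f) screened adults, rounded up.

On Friday I will request the original, unreduced number of fish, and note that the pegRNA pilot may let us lower it.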